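A short list of identified peptides could fool me into thinking that a rapid protein digest contains little. From my reading, brief digestion can leave many long fragments with several uncut sites, and a search allowing only two such sites never scores them. The general trouble is that a filter's output mirrors its assumptions and gives no account of what it excluded.

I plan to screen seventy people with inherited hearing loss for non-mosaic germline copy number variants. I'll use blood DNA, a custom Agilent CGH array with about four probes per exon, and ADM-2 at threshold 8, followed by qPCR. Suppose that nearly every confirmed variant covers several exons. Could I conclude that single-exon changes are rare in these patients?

I would be inferring size from a list selected partly by size, and such a list is bound to exaggerate whatever got its members admitted. The score goes roughly as the absolute mean log2 ratio times the square root of probe count, divided by noise. Threshold 8 is my cleavage limit, and single-exon variants are my unscored peptides. They could look rare even if they were common, and qPCR of the survivors couldn't tell me otherwise.

So I couldn't conclude that. Real short variants often barely clear 6, whereas long, shallow artifacts can clear 8. I might lose half the true calls for little gain in precision.

I'll call at 6 with Fuzzy Zero off, accepting two or more probes and an absolute mean above 0.3. Then I'll require a third of the probes (two in a three-probe call) to reach +0.5 for gains or −0.8 for losses. A colleague and I will inspect every profile, uncalled exons included, and I'll check that known single-exon variants come through before interpreting sizes.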